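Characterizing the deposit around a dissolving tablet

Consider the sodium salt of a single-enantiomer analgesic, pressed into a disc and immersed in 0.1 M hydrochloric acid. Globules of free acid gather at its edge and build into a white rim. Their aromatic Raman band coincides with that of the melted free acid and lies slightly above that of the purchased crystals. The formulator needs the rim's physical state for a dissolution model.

Customary practice assigns the rim as amorphous from this coincidence, overlooking crystal forms absent from the references. Such a form may share the melt's band and preserve the globules it grew in.

Crystallinity therefore requires its own measurement. At successive times, examine wet disc surface, rim and liquid for second harmonic generation, a narrow emission at half the laser wavelength. Enantiopure crystals produce it, whereas amorphous bulk does not. Rotate the polarization to reveal unfavorably oriented crystals, and overlay Raman images to identify residual salt. An amorphous assignment requires both undetectable order and agreement with the melt across the spectrum.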